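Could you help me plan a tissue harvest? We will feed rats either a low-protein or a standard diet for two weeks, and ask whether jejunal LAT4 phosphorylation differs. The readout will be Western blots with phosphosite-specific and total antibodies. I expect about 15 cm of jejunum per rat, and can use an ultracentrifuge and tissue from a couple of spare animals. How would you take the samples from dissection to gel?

The usual approach is to scrape the mucosa, but in mice that material can contain LAT4 too degraded for a phosphorylation blot. Washed villi released with cold EDTA give quantifiable mouse blots. The comparison isn't matched, so the scrape itself may not be the cause, and both preparations need checking in rats.

Use your spare jejunum first. Divide it among direct scraping, scraping after inhibitor-containing washes, and the villus procedure below, keeping lysis and blotting identical.

1. Open the segment along its length at room temperature. Gently clear the contents and mucus without lifting the mucosa.
2. Move to 0–4°C. Use PBS free of calcium and magnesium, and add protease and phosphatase inhibitors when collecting and lysing.
3. Cut 1–2 cm lengths and wash three times, each with 20 mL PBS and 10 seconds of vigorous shaking.
4. Give them 30 minutes of slow rotation in PBS plus 2 mM EDTA, then drain.
5. Invert gently five times in 20 mL fresh PBS and save the supernatant. Repeat with 15 forceful inversions, retaining whichever fractions hold villi.
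6. Pellet at 1,500 rpm for five minutes, resuspend in PBS, and repellet at 1,000 rpm for three minutes.
7. Add 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5. Sonicate twice, for five seconds each.
8. Remove debris at 2,000 × g for 15 minutes. Centrifuge the supernatant at roughly 100,000 × g for one hour.
9. Resuspend the pellet in 30 µL of the same buffer and snap-freeze for storage at −80°C.
10. Leave 15 µg protein in reducing Laemmli buffer at room temperature for 20 minutes, then load.

Calculate (phosphorylated LAT4/actin)/(total LAT4/actin). Confirm antibody specificity with knockout tissue, and make sure both antibodies recognize the rat protein.

Once the spare tissue shows quantifiable full-length LAT4 in villi, use villi for both diet groups, accepting a scraping shortcut only if it preserves that band just as well.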